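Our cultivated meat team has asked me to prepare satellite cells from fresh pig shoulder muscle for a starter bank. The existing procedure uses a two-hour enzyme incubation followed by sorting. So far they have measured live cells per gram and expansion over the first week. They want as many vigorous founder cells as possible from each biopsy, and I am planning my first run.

I should inhibit p38 and JNK from biopsy through sorting and digest for only 40 minutes. Digestion triggers both kinases, compromising survival before culture begins, and later cooling cannot reverse that. I will use 10 µM SB202190 with 2.5 µM SP600125, dropping to a tenth for transport and washes. Halfway through, liberated cells go into ice-cold buffer with both inhibitors, while the fragments get new enzymes. Since I am borrowing mouse conditions, I will give half the biopsy DMSO instead and compare live yield and growth.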